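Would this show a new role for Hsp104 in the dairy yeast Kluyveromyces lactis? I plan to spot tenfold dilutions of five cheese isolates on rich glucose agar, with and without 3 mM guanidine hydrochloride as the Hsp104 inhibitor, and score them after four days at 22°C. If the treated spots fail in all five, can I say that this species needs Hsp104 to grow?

**Accepted answer:** Your only link between protein and phenotype is one compound, and anything else it impairs could produce the same picture. The transporter inhibitor S0859, for instance, also blocks inhibitory receptors in neurons, so altered firing need not involve transporters at all. Your empty spots could similarly make a dispensable protein look essential.

S. cerevisiae grows without Hsp104, yet 3 mM guanidine, which it tolerates at 30°C, can prevent colonies near 22°C, especially in spotted dilutions. Whether K. lactis shares this sensitivity needs testing.

Run your dilutions on 0, 0.5, 1, 2 and 3 mM at both temperatures, and keep incubating to catch late colonies. Report only guanidine sensitivity unless removing HSP104 reproduces the defect on drug-free agar.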